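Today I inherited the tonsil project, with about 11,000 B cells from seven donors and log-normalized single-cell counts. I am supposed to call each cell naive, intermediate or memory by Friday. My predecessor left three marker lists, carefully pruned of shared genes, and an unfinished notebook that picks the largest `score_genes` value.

Pruning won't protect me. Binned controls fit highly expressed markers badly, shifting each list differently, so one label could swallow the others. I'll use Adjusted Neighborhood Scoring from the outset. With donors pooled, I'll rank genes by mean expression and discard markers among the top 50. Each remaining marker gets the 100 consecutive genes, excluding its own list, whose average best matches its mean. Per cell, I'll average the marker-minus-control-mean differences for each list and take the highest. Every score should average about zero across cells, which I'll verify.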